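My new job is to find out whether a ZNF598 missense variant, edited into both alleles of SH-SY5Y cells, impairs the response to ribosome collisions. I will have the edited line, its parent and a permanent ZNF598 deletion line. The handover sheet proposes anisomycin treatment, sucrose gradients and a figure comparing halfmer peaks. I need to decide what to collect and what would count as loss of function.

I should start by asking what a completely dead variant would look like. In anisomycin-treated SH-SY5Y cells, halfmers can persist with ZNF598 deleted. If I demand that they disappear, I could call a dead variant functional. The deletion can instead suppress the movement of polysome material into both 60S and 80S. That movement probably reflects splitting of collided ribosomes, although reduced initiation followed by runoff could contribute. I can measure it without settling that question.

I will need more gradients than the sheet allows. All three lines get 500 nM anisomycin over a time course, and each gets an untreated control. The gradients will be 10–50% sucrose with 150 mM KCl, 5 mM MgCl₂ and 100 µg/ml cycloheximide, spun in the SW-41Ti at 36,000 rpm for 3 hours at 4°C.

From each trace I will take polysome, 80S and 60S areas, keeping halfmers as a separate measurement. Subtracting the same line's untreated area gives me Δ. If the untreated profiles already differ, I will examine elongation using a 2 µM harringtonine time course followed by 15 minutes of 7.5 µg/ml puromycin.

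Next I will compare parent and deletion alone. I am looking for less polysome loss and less 60S and 80S gain in the deletion, allowing that some response may remain. Only signals that clearly distinguish those two go forward. If just one does, I will confirm it in triplicate, with and without drug, at a time chosen from the pilot. If none does, I will change dose and timing or turn to a poly(A) stalling reporter.

For the figure, I can try the mean of 100 × (Δparent − Δvariant)/(Δparent − Δdeletion) over the chosen signals. It is unvalidated, so I won't translate 50 into half the activity.

I will call the variant impaired if its changes reproducibly move toward those of the deletion, whether or not it keeps its halfmers.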